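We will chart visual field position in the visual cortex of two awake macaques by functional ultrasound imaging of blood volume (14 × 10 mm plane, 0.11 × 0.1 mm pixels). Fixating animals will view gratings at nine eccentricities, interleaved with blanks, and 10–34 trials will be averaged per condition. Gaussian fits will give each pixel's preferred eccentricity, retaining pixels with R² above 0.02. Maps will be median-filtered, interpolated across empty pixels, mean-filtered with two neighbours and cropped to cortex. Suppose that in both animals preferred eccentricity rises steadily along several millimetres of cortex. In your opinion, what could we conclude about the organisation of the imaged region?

Let's start by asking whether our processing could draw this map for us. An R² cutoff of 0.02 admits poorly tuned pixels, and filtering and interpolation make neighbours resemble each other. But our filters reach only a few tenths of a millimetre, while the gradient spans tens of pixels. Smoothed noise would give us small patches that rise and fall at random. To manufacture a long ramp, we would need to interpolate across millimetre-sized gaps and get an orderly result in both animals. That is unlikely, and a glance at the retained, unfiltered pixels would expose it.

We should also remember that vessels pool signals from nearby tissue. That can blur or shift local preferences over some hundreds of micrometres, but it is a poor explanation for steady, stimulus-dependent ordering over several millimetres, especially with conditions interleaved.

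So we can conclude that the imaged region is retinotopically organised for eccentricity: neighbouring cortex represents neighbouring distances from fixation, progressing from more central to more peripheral vision. The slope gives us a rough cortical magnification along this slice. We should leave pixel-scale smoothness uninterpreted, and we would need polar-angle mapping to establish the full visual field map or area boundaries.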